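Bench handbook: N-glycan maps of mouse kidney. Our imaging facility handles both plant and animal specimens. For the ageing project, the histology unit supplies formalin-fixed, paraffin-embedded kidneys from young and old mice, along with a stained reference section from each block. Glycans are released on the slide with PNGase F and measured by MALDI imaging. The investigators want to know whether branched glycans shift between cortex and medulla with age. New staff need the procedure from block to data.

One rinse deserves thought in a facility that also handles plants. Fixed plant sections digested with PNGase H+ are dried straight from acidic retrieval buffer, because that enzyme works best near pH 2.6 and a water exchange removes the acidity it needs. These kidneys receive PNGase F, which prefers neutral to mildly alkaline conditions. Mice also lack the core α1,3-fucose that blocks it. Follow the standard procedure, including the water exchange.

1. Cut 5 µm sections onto conductive slides, pairing young and old tissue so that slide variation cannot mimic ageing.
2. Heat at 60°C for one hour to improve adhesion.
3. Dewax in xylene twice for three minutes, then rehydrate through graded ethanol to water. Residual wax keeps the enzyme out.
4. Steam in citraconic buffer near pH 3 for 30 minutes to make the crosslinked proteins accessible.
5. Cool, gradually exchange the buffer for water, and dry in a desiccator. Leftover acid would inhibit PNGase F.
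6. Spray the enzyme in fine passes, because large droplets move glycans.
7. Incubate for two hours at 37°C in a humid chamber, since digestion needs moisture.
8. Spray CHCA at 7 mg/mL in 50% acetonitrile with 0.1% trifluoroacetic acid to assist ionization.
9. Image in positive mode with 50 µm pixels and annotate sodium adducts, the main ions formed by neutral glycans. Use the stained reference to outline cortex and medulla.

Preparation outcomes are mixed across labs, so try a spare section first, beside one that receives no enzyme. Glycan signals should depend on the enzyme and follow the anatomy. Once they do, proceed with the remaining blocks.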